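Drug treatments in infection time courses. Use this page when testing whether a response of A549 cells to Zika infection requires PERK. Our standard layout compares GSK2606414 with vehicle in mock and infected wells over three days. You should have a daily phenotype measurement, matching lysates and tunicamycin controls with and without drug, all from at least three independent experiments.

In this system, GSK2606414 also partially suppresses IRE1α phosphorylation at 48 and 72 hours, while sparing it at 24. The evidence is modest, so confirm the pattern in your cultures.

1. Run PERK, phospho-IRE1α, total IRE1α and a loading control for every harvest. Checking only PERK, or only day one, misses the second effect.

2. Look for collapse of PERK's mobility shift. This shows inhibition more reliably than phospho-eIF2α, which has other sources.

3. Express IRE1α as R, the phosphorylated signal over total. Percent inhibition equals 100 × (1 − treated R / vehicle R). Test paired log ratios by day, and review totals because their loss raises R.

4. Disregard missing ATF4 or spliced XBP1 when infected vehicle wells also lack them. Sensor phosphorylation outlasts both markers.

5. Where IRE1α is affected, read both sensors across a dose series. They are likely to decline together, so simply using less drug does not ensure selectivity.

6. Without a selective dose, describe that day's phenotype as occurring with both sensors affected. Deplete PERK to test whether it is responsible.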